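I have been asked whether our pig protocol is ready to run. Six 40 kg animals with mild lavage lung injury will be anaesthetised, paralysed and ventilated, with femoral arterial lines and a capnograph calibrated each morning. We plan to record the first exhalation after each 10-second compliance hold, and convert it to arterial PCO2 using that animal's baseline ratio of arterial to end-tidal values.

Analyser drift is the obvious worry, but daily calibration covers it. What bothers me is that a correction obtained during continuous cycling will be applied after a pause. That works if the shortfall is fixed dilution. If it partly reflects too little time for uneven compartments to mix and empty, waiting shrinks it, and the correction adds back something no longer missing.

Here the compartments are injured lung units, and the compliance hold supplies the wait. I suspect we would overestimate arterial PCO2 and call normal pigs hypercapnic.

In adult patients, even with non-severe acute respiratory distress syndrome, a 10-second end-inspiratory hold and a 4-second expiration remove the average gap, probably through mixing, reopening and fuller emptying. That breath reads 1–2 mm Hg above arterial, with an SD near 3, so the baseline gap can't be treated as fixed dead space. Pigs need their own check before we start. I'll specify the 4-second expiration, draw blood just before each pilot hold, and compare bias and scatter with and without our ratio. If pigs behave like people, the uncorrected reading should lie closer, and the ratio goes.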